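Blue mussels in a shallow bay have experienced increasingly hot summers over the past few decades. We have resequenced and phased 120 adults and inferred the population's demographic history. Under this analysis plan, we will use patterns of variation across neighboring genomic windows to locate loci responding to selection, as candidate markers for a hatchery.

Useful alleles may not have fixed yet. Training solely on completed sweeps would hide most partial hard sweeps, even centered ones, under linked labels, with few appearing as soft.

Our classifier will instead learn neutrality, four sweep types (hard, soft, partial hard and partial soft), and each type's linked counterpart. We will run about 2,000 simulations per class under the bay's demography, halting partial sweeps uniformly between frequencies 0.20 and 0.99. This should catch most partial hard sweeps without much cost to other classes. Since reports disagree, we will verify both expectations against a five-class model on withheld simulations.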